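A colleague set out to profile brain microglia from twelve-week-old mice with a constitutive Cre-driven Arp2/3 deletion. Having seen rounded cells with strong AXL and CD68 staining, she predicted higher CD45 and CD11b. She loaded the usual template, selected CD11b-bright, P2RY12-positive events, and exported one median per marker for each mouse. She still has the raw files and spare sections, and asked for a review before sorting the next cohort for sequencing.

The files need regating, chiefly because the CD11b-bright gate may have removed the most altered microglia. Her prediction borrows from inflammation. After developmental Arp2/3 loss, activation markers can rise while identity markers fall, and cells are affected unequally.

She should first redraw the prediction as two populations within the CD45-low band, one near controls and one markedly lower on CD11b. Reactive histology alone does not support a CD45 rise.

Next, she should select live, single CD45-positive cells and exclude CD3, CD19, Ly6C and Ly6G. Neither P2RY12 nor TMEM119 should be required, since both can fall. She needs to view the entire CD11b axis before choosing a threshold, with a fluorescence-minus-one control to show background. Missing stains or controls will mean a fresh run.

If two populations appear, she should gate each within the CD45-low band and report low/(low + high) for every mouse, along with CD45 and CD11b intensities in each gate. Her single median would conceal the split.

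For bulk sequencing, she should sort both populations. For single-cell sequencing, she should collect all CD45-positive cells and identify them afterward. Otherwise she risks losing the cells with reduced Itgam, high Apoe and Ms4a7, and the weakest homeostatic expression.

The spare sections offer a check free of dissociation artifacts. She should validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 fails, parenchymal PU.1-positive cells become the reference. The percentage need not match flow cytometry, because sensitivity differs. Both assays need Cre-only controls.

The split is known from only one model, and a small CD45 increase remains possible, so her own measurements must decide. She should also avoid inferring a monocyte origin from Ms4a7 without fate mapping.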